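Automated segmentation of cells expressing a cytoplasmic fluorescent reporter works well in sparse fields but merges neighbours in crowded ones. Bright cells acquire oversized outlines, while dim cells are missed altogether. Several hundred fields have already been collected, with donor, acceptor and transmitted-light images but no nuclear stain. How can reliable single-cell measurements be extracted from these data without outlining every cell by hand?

Use a pretrained Cellpose model, fine-tuned on a few of your own fields. The symptoms are typical of intensity thresholding, whereas Cellpose uses learned cell shape and needs no nuclear stain.

- Correct for background and uneven illumination, then sum the donor and acceptor images so that detection depends less on FRET. Compress the brightness range with a square root or log transform, for segmentation only.
- Start with cyto3 and a measured cell diameter, or with Cellpose-SAM. Try transmitted light as an additional channel if it shows borders.
- Correct the masks in about 5 to 10 fields spanning crowded, dim and bright cells from all conditions, retrain, and run the batch with fixed settings.
- Shrink the masks by 2 to 3 pixels to limit spillover from neighbours, and measure on the corrected, untransformed images. Calculate ratios from each cell's summed intensities.
- Exclude saturated cells, edge cells, implausible sizes and cells too close to background, using the same rules throughout.

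Check a few held-out fields for merges and misses, and plot the readout against brightness and crowding to reveal bias.

If crowded areas still fail, click once per cell and use those points to seed a watershed or micro-SAM. A small interior region is enough for a ratio. For future experiments, add a far-red nuclear stain.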